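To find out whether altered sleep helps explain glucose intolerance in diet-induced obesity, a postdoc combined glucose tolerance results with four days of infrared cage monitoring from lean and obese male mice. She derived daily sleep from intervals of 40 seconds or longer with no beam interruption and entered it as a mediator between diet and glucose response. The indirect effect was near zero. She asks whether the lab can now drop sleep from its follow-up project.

The analysis gives no grounds for dropping sleep. In a simple mediation model, the indirect effect is the effect of diet on sleep multiplied by the effect of sleep on glucose response at a given diet. Beam scoring can push the first term toward zero even when obese mice really sleep one or two hours more per day. The product then approaches zero whether or not sleep matters.

A sensitivity analysis at 20, 30 or 50 seconds would inherit the same defect. Adding a fixed amount to the obese values is also unjustified, since individual errors are unknown and no correction factor is established. Raw counts cannot stand in for sleep either, because diet can move sleep and activity separately.

She should relabel the current work as a study of locomotor activity, using counts per animal for each light phase and two-hour interval. Next, she should obtain EEG/EMG sleep and glucose tolerance from the same lean and obese animals, verifying normal weight gain during recording. She can then refit the model with EEG sleep as the mediator. Until then, the contribution of sleep is untested.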